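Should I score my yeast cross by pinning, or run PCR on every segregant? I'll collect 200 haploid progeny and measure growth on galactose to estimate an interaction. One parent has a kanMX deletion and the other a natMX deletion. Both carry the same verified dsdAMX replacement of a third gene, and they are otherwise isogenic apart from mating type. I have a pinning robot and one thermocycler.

Best answer: Sorting progeny by growth can put some in the wrong class, diluting the effects you want to estimate. Your dsdAMX marker brings this to mind because, for unexplained reasons, its plate calls can be much less accurate than antibiotic calls. Controls and ratios can miss the errors, so it ordinarily needs molecular confirmation.

For that to matter, though, a D-serine plate has to decide which allele a strain inherited. Both of your parents carry the same replacement, so every segregant gets it and there is no call to make.

Go with pinning. Score the two segregating markers on G418 and nourseothricin, with the routine spot-check of about 30 strains at those loci. Record everyone as carrying dsdAMX, and estimate the interaction from the four classes.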